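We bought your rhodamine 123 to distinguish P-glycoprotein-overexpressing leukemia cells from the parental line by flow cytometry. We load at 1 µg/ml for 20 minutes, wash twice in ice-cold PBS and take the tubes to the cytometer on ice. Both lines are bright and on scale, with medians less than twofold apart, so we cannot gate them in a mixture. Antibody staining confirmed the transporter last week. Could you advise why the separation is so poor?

Your protocol is most likely missing an efflux period. Both lines take up rhodamine 123 during loading, and the large difference develops afterwards, when P-glycoprotein pumps it out in warm, dye-free medium. Going straight onto ice stops the pump, so both stay bright.

For your next run, I would do the following:

1. Load about one million cells per ml with 0.2 µg/ml dye for 30 minutes at 37°C, protected from light. Your current concentration can work, but a lighter load clears more readily.
2. Wash twice in cold medium and keep an aliquot on ice as your time zero.
3. Resuspend the rest in warm, dye-free complete medium and split it in two. Add an inhibitor to one half, such as 5 to 10 µM cyclosporin A or 20 to 50 µM verapamil, and vehicle to the other.
4. Incubate at 37°C and sample at 30, 60 and 120 minutes.
5. Wash cold, add a viability dye such as DAPI, and read promptly in the FITC channel. Gate on live single cells, since dead cells lose rhodamine and can mimic efflux.

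Run the lines separately first, then use the time giving the least overlap for your mixture. The overexpressing cells should become the dim population, often by tenfold or more, while parental and inhibitor-treated cells stay bright.

If both lines dim and the inhibitor prevents it, your parental line has some pump activity of its own, so try a shorter efflux period. If only some of the resistant cells dim, check the antibody histogram for mixed expression and reselect or thaw an earlier vial. If neither line dims, check for residual selection drug, which can compete for transport, and grow the cells without it for several days.

Should the populations still overlap, try calcein AM at 0.1 to 0.25 µM for 15 minutes at 37°C, or gate with an antibody against a surface epitope of the transporter.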